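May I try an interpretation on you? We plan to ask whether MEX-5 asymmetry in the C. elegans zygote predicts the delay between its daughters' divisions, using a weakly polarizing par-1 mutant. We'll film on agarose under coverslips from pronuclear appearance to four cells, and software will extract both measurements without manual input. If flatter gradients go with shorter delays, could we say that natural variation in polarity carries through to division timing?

A referee's first thought might be scoring bias, but your automated measurements take care of that.

My hesitation is over "natural", because your preparation starts acting on a delicate system before its variation has been laid down. A disturbance too mild to trouble normal individuals can create differences among weakened ones, perhaps because they are poorly buffered. Anything downstream may then vary in step.

Your embryos will be compressed while still establishing polarity, which can produce variability in a weak par-1 mutant. That is known for just one allele, and not for division timing. Still, your correlation could be real while the range of gradients behind it was partly made by the mount.

To support the claim, start the films later and let polarization take place in the uterus. Dissect with a 2% pad already waiting, mount immediately, and stage before viewing fluorescence. Retain only zygotes that had reached maternal pronuclear migration or later when covered. Visible pronuclei are too lenient a test, and waiting on the slide defeats the purpose. Measure every gradient at nuclear envelope breakdown, then follow the divisions. Finally, plot gradient against mounting stage. If the earliest embryos stand apart or scatter more, set a later cutoff and test the correlation in fresh ones.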